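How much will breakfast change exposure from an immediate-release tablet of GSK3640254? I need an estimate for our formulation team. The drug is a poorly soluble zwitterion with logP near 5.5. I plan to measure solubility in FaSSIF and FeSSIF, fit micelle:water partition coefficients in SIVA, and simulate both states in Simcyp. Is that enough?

Those solubilities come from micelles lacking oleic acid, which roughly halves this drug's fasted solubility. Your coefficients will overpredict fasted exposure and understate breakfast's boost, even if fed predictions look right.

Add oleic acid and cholesterol at 0.53 and 0.027 mg/mL to FaSSIF (pH 6.5), and at 6.5 and 0.72 mg/mL to FeSSIF (about pH 5). Measure after 24 hours at 37 °C, then fit neutral and ionized coefficients jointly to those two values alone. You will still miss fed solubility's pH dependence, but fasted predictions improve, so use this set for your tablet.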